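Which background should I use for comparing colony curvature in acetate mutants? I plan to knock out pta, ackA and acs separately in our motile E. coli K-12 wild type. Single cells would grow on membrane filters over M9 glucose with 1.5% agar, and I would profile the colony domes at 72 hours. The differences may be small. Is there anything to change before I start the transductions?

Make ΔfliC your default parent. It is tempting to suppose that flagella cannot matter over 1.5% agar, yet at least one motile K-12 strain forms visibly asymmetric colonies on filters by 24 hours. Uneven domes can bury a small curvature difference. Without flagellin, that strain forms highly symmetric colonies that stay reproducible through 72 hours under the conditions below. You give up motility and one matrix component, neither of which you are studying.

Keep an M9 culture in exponential phase, below OD600 0.6. Filter a small, suitably diluted aliquot onto a 5 mm PVDF disc with 0.45 µm pores, and check under a microscope that the cells lie apart. Incubate at 37 °C in a 35 mm dish holding 8 mL of M9 with 5 g/L glucose and 1.5% agar.

K-12 lines may differ, so first grow about 20 wild-type colonies and compare roundness and size at 24 and 72 hours. Round, uniform colonies mean you can skip the deletion. Otherwise, run a matched ΔfliC strain alongside. If it is rounder and more uniform, make it your control and transduce all three mutations into it.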